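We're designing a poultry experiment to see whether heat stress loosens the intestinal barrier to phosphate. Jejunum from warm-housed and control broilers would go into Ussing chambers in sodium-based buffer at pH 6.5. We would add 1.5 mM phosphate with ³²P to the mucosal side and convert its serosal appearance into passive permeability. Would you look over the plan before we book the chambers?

Taken at face value, your result could overstate passive permeability and mistake a change in absorption for a looser barrier. Adult male mouse jejunum, at pH 6 with sodium and glucose, moves phosphate faster out of the lumen than into it at 2 mM, while the rates are close at 70 mM. Be ready for a similar imbalance in broilers, and check for it this way.

1. Cut neighboring pieces from each bird and clamp them to 0 mV, where diffusion has no preferred direction.

2. Put 1.5 mM phosphate and tracer on the mucosal side of one and the serosal side of the other.

3. Sample receivers at 0, 60, 90 and 120 minutes, and calculate steady flux per area.

4. If the directions agree, divide flux by donor concentration and treat the result as mostly passive.

5. If absorption is faster, repeat in sodium-free buffer. Use the reverse or sodium-free flux if the difference disappears, and otherwise give only total permeability.

Book at least two chambers per bird, with spares for the repeats.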